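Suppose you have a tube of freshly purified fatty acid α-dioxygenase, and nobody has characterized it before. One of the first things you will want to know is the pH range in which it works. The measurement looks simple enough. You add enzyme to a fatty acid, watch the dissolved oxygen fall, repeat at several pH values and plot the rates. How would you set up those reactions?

Your most important choice is the buffer. These enzymes can be strongly inhibited by phosphate and by some sulfonate buffers, such as PIPES. A universal mixture containing one can depress the entire curve unevenly, creating a peak that normalizing will not remove. So begin with single buffers at 0.1 M: acetate at pH 6, Tris–HCl from 7 to 9, and glycine–NaOH from 9 to 10. Then compare rates where they overlap. If the pH is identical and the rates differ, the buffer matters. We know this for only a few enzymes, so check yours.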